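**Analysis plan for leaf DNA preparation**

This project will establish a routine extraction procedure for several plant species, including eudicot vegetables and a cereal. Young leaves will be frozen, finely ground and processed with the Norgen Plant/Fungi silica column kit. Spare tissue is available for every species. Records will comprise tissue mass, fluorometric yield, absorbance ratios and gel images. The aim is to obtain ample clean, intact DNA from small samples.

The usual approach is to lyse everything at 65°C, assuming that heat can only improve yield. That overlooks column binding. In this CTAB kit, young eudicot crop leaves can yield about one and a half to three times as much without heat, possibly because fewer interfering polysaccharides dissolve. Since independent confirmation is lacking, temperature will be chosen by species.

**Pairing.** Ten independent frozen powders per species will each be divided into two equal masses of up to 100 mg. Five pairs would be too few for a two-sided signed-rank test to reach 0.05.

**Extraction.** Each portion will be vortexed for 20 seconds in 500 µL Lysis Buffer L with 1 µL RNase A. Partners will spend ten minutes at either 25°C or 65°C, with three inversions. Cold benches will be avoided to keep CTAB dissolved. Both will receive 100 µL Binding Buffer I, mixing, five minutes on ice, and a two-minute filter-column spin at 20,000 × g. Remaining steps will follow the manual.

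**Estimation.** The primary outcome will be exp(mean(ln(unheated yield / heated yield))), based on fluorometry. Log ratios will undergo a two-sided Wilcoxon signed-rank test within each species. Species will not be pooled, because gains in vegetables could conceal a loss in the cereal.

**Quality.** Extracts should show A260/A230 near 2.0–2.2 and intact high-molecular-weight DNA. A fall in both yield and A260/A230 with heating will be read as suggesting co-extracted contaminants, without proving that mechanism.

**Decision.** Eudicot crops will default to 25°C and the cereal to 65°C, unless their paired results indicate otherwise. Every eluate will be normalized from its measured concentration. Conclusions will not be extended to older tissue, longer incubations or other kits, and any SDS-based kit will start with heated lysis.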